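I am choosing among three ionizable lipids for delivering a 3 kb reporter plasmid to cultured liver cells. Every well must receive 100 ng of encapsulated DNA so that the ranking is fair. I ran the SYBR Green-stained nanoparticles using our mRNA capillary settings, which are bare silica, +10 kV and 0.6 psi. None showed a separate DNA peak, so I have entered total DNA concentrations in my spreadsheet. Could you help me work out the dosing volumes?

Remeasure free DNA before setting the volumes. At your settings, unencapsulated plasmid comes through together with the stained particles, even though mRNA would separate. A poorly loaded formulation could therefore look fully loaded, be underdosed and lose your ranking unfairly.

The essential change is to suppress electroosmotic flow with a dynamic neutral coating and use about −10 kV with 0.6 psi forward pressure. This puts free plasmid well in front of the particles.

Run each formulation intact, and again after ten minutes in propanol at room temperature, staining afterward. Choose a level between 10% and 50% at which release stops increasing. Calibrate each early peak with matrix-matched plasmid standards and correct for dilution. The intact aliquot gives free DNA, and the disrupted aliquot gives total DNA.

With both concentrations in ng/µL, the volume per well in µL is 100 / (total − free).

This assay has had little validation, so check spike recovery and linearity with each lipid. The early peak may also include DNA bound to lipid outside the particles.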